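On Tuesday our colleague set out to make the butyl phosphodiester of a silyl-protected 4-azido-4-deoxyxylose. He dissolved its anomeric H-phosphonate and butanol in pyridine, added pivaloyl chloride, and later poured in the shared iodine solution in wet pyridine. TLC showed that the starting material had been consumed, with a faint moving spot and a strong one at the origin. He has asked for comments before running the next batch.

Most people would first dry everything again and add more activator. That leaves the likely culprit in place: pyridine can expel the activated anomeric phosphorus group, producing a polar N-glycosyl pyridinium salt. He should switch to sterically hindered 2,6-lutidine and give the coupling about 22 hours, judging completion by ³¹P NMR. He must also replace the shared oxidant with fresh iodine (1.5 equivalents) in 50:1 lutidine/water, used at 0 °C for an hour. Roughly 40% is a realistic target, although the improvement is unquantified, so he should compare both crude spectra.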